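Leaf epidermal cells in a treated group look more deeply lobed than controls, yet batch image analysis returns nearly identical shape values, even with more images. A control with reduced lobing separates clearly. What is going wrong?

My best bet is that the analysis is losing or splitting the most lobed cells. Large, sprawling cells can be harder to segment and are more likely to touch the image border or exceed a size limit, and watershed segmentation can cut them at their narrow necks. What remains looks normal, and more images simply repeat the bias. Your control only shows that the pipeline can detect simpler shapes.

Overlay the measured outlines on five images per group and find the cells that caught your eye. If they are missing, raise the size limit or capture larger, stitched fields, then check that they really reappear. If they are fragmented, reduce the splitting or correct them by hand. If the outlines cut across lobes, reduce smoothing and improve wall contrast or resolution.

If nearly every complete cell has a faithful outline, the measurement is the next suspect. Lobe count can stay constant as lobes deepen, and circularity mixes lobing with elongation. Try lobe length, neck width and the largest inscribed circle relative to cell area, alongside solidity. Plot these against area, since bigger cells usually look more lobed. Check the distributions too, because numerous small stomatal lineage cells can swamp a change in mature pavement cells. Apply any size cutoff equally to both groups.

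The quickest decisive test is to hand trace about 30 cells per group across several plants, using coded images and choosing the cells under fixed grid points, whether or not the software found them. If the same metric now separates the groups, the fault lies in segmentation or cell selection. Grid points themselves favour big cells, so also check whether the traced cells that the software missed are more lobed than those it found. If the groups still don't separate, ask a colleague to sort the images blind. Successful sorting suggests a feature you haven't measured, possibly size or staining, while failure suggests that a few striking cells shaped your impression.

Then rerun every group with the same corrected settings, treating plants as the replicates. If automation still loses the lobed cells, tracing 15 to 20 cells from each of six to eight plants per group is a sound fallback.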